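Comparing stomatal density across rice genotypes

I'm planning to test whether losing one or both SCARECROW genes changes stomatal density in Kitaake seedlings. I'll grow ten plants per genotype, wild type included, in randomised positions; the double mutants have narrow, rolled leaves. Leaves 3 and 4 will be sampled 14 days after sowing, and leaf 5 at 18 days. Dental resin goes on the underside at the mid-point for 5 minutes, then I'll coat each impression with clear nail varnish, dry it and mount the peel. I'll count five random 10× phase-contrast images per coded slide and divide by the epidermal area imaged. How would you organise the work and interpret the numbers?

Let's ask what differs between genotypes besides stomata. Rolled leaves could take poorer impressions, and that error wouldn't cancel against wild type. But resin conforms to curved surfaces, and failed contact erases the surrounding cell outlines too. To fake a large loss, it would have to miss most stomata while recording their neighbours, which is unlikely. We can hold leaves gently flat and count only areas with clear epidermal detail.

Next we check the denominator. Narrow leaves may not fill the field, but dividing by epidermal area handles that. Residual tilt matters little, since 20 degrees adds only about 6%. Smaller cells or closer veins could change density, but that would be a real difference whose cause we would then investigate.

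So we can proceed as planned. We sample the same numbered, fully expanded leaves, spread random fields across the blade width, and pool five fields into one stomata-per-square-millimetre value per leaf. We then compare each mutant with wild type separately for leaves 3, 4 and 5, with ten plants as our replicates. A marked drop on clear peels means genuinely lower abaxial, mid-blade density. If it appears only in double mutants, the genes act redundantly. To attribute it to fewer cells becoming stomata, we would also score stomatal index.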